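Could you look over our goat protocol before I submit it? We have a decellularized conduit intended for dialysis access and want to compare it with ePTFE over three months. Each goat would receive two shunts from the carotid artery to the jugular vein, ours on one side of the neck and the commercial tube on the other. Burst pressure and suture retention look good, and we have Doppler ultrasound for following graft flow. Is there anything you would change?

Both materials provoke narrowing near the venous anastomosis, and the jugulars drain the head. Your layout could obstruct both within about four weeks, causing brain edema and costing you the goat. Implant one graft per animal, randomize material and side, and preserve the opposite jugular. If you must graft both sides, scan both outflow veins weekly. Narrowing in both threatens the brain before patency, so get prompt veterinary review even when flow is good. Evidence is thin and varies between labs, so check by following your first few goats beyond four weeks.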